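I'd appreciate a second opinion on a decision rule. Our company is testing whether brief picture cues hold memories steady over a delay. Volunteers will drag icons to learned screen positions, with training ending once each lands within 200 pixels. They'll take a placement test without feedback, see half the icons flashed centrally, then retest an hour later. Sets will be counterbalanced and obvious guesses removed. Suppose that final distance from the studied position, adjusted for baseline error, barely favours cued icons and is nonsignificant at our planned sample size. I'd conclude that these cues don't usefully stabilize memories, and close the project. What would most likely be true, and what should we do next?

The claim is that cues hold a memory steady, but the outcome is distance from the studied position, so I first need to ask whether those measure the same thing. With a 200 pixel training criterion, people can finish learning with a remembered location well away from the true one. The first test gives no feedback, and a centrally flashed icon carries no position information. Whatever the cue reactivates will be the person's own estimate, error included.

Suppose someone places an icon 120 pixels left of its target. A perfectly stabilized memory returns to that spot. An uncued memory might wander to 120 pixels above the target, moving about 170 pixels with no change in error. Random drift does increase error on average, but when it is small relative to the existing offset, much of it goes sideways or even inward. Adjusting for baseline error cannot recover this, because direction has already been discarded.

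Could something else explain a null? Counterbalancing handles differences between icon sets, and removing guesses reduces noise. An hour might allow little forgetting, but that would also show up in how far the uncued placements move. The mismatch in measurement remains my main concern.

I think it more likely than not that cued icons stayed closer to their first test placements, with little gain in accuracy, although the null itself cannot establish that. Before closing the project, I would use the same coordinates to compare the distance between each icon's first and second placements, cued versus uncued within participants, fixing the smallest useful effect beforehand. If the confidence interval excludes that benefit, closing is justified. If cued icons drift usefully less, the cues stabilize memories, including their mistakes.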